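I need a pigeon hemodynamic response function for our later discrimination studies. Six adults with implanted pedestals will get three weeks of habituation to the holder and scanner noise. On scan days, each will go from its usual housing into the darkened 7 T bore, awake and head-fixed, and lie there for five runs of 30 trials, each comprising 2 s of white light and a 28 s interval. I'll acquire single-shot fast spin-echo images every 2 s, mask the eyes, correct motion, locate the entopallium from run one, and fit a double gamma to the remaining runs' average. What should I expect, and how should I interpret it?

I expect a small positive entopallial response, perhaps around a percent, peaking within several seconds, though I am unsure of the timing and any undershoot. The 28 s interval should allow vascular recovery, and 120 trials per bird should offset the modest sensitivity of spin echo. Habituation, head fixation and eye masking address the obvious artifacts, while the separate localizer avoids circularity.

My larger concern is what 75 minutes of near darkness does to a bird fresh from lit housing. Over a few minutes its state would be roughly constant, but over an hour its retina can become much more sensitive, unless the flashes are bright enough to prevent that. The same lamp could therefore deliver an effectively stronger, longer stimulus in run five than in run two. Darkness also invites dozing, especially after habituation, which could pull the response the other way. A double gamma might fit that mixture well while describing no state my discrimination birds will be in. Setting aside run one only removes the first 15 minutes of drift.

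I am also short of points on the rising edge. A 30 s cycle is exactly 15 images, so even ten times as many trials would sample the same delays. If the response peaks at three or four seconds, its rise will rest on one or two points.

Finer sampling and steadier lighting would still leave the dozing, however. What will keep my discrimination birds awake that these birds lack? They will have something to earn, so I should give each flash some value too. It takes experimental evidence, still limited but beyond any argument from my design, to suggest that habituated birds commonly sleep through passive viewing and that sipping barely moves a fixed head. Watching the first bird's eyes and motion estimates would show whether it stays awake and still.

I will seek approval for overnight water restriction, give about 0.2 ml at the beak with every flash, and return free water after scanning. A steady, dim background will limit dark adaptation, and alternate onsets will shift by 1 s to sample the rise. I will log drinking so that a fading response can be checked against possible sleep or satiety. The fitted curve will describe light plus reward in an engaged bird, which suits my later studies, but I cannot call it purely visual.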